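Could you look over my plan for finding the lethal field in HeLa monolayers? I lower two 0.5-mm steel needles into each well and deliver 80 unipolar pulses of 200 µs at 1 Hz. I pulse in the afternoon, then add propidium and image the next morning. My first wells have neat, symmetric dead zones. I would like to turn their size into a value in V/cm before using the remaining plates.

Replace the cathode with a wider one, and move staining to the day of pulsing. Your neat borders cannot rule out either of two errors.

Lethal trains of pulses around 100 µs or longer can coat a thin cathode with insulating bubbles. These redistribute current, so the calculated field may be wrong at both needles, by an unknown amount in either direction. Overnight, dead cells can also detach while survivors fill in. Since the field falls roughly as 1/r, a radius shrinking from 0.5 to 0.4 mm would inflate your threshold by about 25%.

1. Start with a 1.2-mm cathode and a 0.5-mm anode, 2.2 mm apart between centers. Watch for gas during your strongest train, and repeat any affected wells without bubbles.
2. Simulate your actual electrodes, well, and liquid depth at 1 V. Read the field about 5 µm above the bottom.
3. Pulse in medium with 25 mM HEPES, at a voltage that puts the border 0.3–1 mm from the electrode.
4. Add propidium at 2–4 hours, since staining within minutes counts cells that would reseal. Also stain separate wells at times up to 24 hours, and adopt the time of the largest lesion after resealing. Slowly dying cells may need longer.
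5. Measure r from the anode center to the border, perpendicular to the line joining the needles. Avoid the cathode, where cells may peel off.
6. Calculate the threshold as V × e(r), the applied voltage times the simulated field per volt.
7. Confirm that a second voltage moves the border but preserves the threshold. Check heating with a thermochromic sheet under the tips.

Other labs' results are mixed, and the cutoff and dimensions rest on thin evidence, so run these checks on your own rig. Your value applies only to this pulse duration, number, and rate, and needs separate validation in tissue.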